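A hasty reader of stained fetal mouse ovaries would conclude that germ cells become more connected with age. The usual bridge marker, TEX14, accumulates only after bridges form, so it misses many early ones and labels most later ones. Counting with an earlier marker, RacGAP, removes the apparent rise.

The general difficulty is that a marker's coverage can change between the groups being compared. A difference in labelling then passes for a difference in abundance.

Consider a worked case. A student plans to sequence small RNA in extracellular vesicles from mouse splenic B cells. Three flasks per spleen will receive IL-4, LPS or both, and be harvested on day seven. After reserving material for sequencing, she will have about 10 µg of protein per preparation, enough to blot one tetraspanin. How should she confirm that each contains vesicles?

Her stimuli correspond to the ovary's ages, and her chosen tetraspanin to the bridge stain. A marker that favours one condition would make the others seem empty. The resemblance stops short of mechanism: there is no known maturation sequence here, so she cannot assume that waiting longer would help.

The choice rests on observation, from limited, qualitative evidence. With IL-4 alone, CD9 is reliably detected, while CD81 and CD63 are not. LPS gives strong CD81, and LPS plus IL-4 also gives strong CD63. Only CD9 serves all three flasks.

She should run each sample in non-reducing buffer beside cell lysate and processed cell-free medium, then cut the membrane near 50 kDa. The lower part is probed for CD9 and the upper for calnexin, which signals debris. She should accept preparations with CD9 above the medium control and no calnexin, provided that the lysate shows calnexin.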